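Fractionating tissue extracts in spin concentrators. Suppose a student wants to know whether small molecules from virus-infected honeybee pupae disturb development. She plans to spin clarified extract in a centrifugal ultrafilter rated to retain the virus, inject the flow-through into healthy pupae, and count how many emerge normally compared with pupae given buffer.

A rating cannot establish that flow-through is noninfectious. Hollow fibres rated at 750 kDa can transmit roughly 5% of oyster herpesvirus genomes, perhaps through their widest pores, leaving a dose lethal to injected oysters.

A different device and virus need their own test. Spin full-strength extract, return each fraction to the original volume, and compare viral genomes by quantitative PCR. Inject susceptible pupae with flow-through, unfiltered extract or buffer, then score survival and viral load. If infection passes, try adding a tighter second membrane and retest. The student should begin her developmental comparison only with flow-through that fails to infect.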